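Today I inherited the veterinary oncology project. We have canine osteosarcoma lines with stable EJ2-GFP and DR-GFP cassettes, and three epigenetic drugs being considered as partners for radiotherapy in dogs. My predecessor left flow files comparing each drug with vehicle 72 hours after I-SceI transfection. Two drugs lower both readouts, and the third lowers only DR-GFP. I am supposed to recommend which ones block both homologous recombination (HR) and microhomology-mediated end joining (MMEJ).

What I'm missing is how green these cells get with drug alone. Fluorescence that arises without I-SceI could offset lost repair and make me discard the third drug wrongly. More repeats or transfection normalization would leave that bias in place. Birabresib can do this in EJ2-GFP cells, but the evidence extends to just that drug and one line, so I need to measure it here.

1. I'll run all three drugs and vehicle in both lines, with and without I-SceI, using the original doses and timing. This matters most.

2. I'll open the no-nuclease files first. Stable background lets me use the ordinary comparison. A rise that is appreciable beside the induced signal means confounding. Subtracting it is only a rough guide, as the signals may not be additive.

3. For confounded drugs, I'll move to parental cells and non-replicating plasmids linearized in vitro. For MMEJ, I want 6-base microhomologies recessed 10 bases from the break, which favors dependence on polymerase theta. Separate colors will report MMEJ, HR, non-homologous end joining (NHEJ) and transfection.

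4. I'll pretreat for about two hours, transfect, and collect flow data at 24 hours, checking that the cell cycle hasn't shifted. Every treatment also gets parallel intact reporters to correct for altered expression.

5. I'll calculate F = (reporter-positive count × mean intensity)/(marker-positive count × mean intensity). Percent repair is 100 × F(cut)/F(intact), which I'll compare between drug and vehicle.

6. I'll validate the reporters in dog cells. Blocking polymerase theta should remove most MMEJ signal, though the amount may vary by line. Inhibiting DNA-PKcs should almost eliminate NHEJ and raise HR and MMEJ severalfold. Neither check reveals background from my own drugs.

Only then will I consider selectivity or competition between pathways. My recommendation must note that plasmids lack native chromatin and replication, and that the exposure is shorter, so they can support chromosomal inhibition without proving it.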